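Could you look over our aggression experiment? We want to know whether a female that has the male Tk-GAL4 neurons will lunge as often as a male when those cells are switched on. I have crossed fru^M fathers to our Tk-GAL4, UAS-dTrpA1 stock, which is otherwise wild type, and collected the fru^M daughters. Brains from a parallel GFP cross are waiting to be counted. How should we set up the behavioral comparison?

Change the females before filming. Yours are fru^M/+, which develop an incomplete set of these neurons, so weak lunging could simply reflect missing cells. Introduce fru^4-40 and collect fru^M/fru^4-40 daughters. They also have just one FruM-producing copy, yet they develop the whole set. Confirm male-level counts in your GFP cross, avoiding fru^FLP for labeling because it reduces fru function. Then warm and film these females alongside males, keeping heterozygotes as their own group. Still expect far less lunging than in males, but now cell number will not explain the gap.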